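Can a candidate fail the entrance test and still be the real thing? I've been reading about vaccine antigens joined to self-assembling peptides. A fusion can show no particles by light scattering yet improve antibody responses, possibly by assembling loosely in tissue. Demanding particles would eliminate it before immunization. Any checkpoint built on the usual appearance of success risks losing the exceptions.

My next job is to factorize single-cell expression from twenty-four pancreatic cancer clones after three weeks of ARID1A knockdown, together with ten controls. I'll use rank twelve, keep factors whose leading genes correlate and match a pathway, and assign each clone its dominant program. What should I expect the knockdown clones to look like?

I too would be screening on appearance and losing the exceptions. Coherence is my particle test, and a diffuse factor is my unassembled fusion. If one dominates, its clones will be assigned their runner-up programs and look misleadingly uniform.

The vaccine case can't tell me what that factor means. In these cells, it can be an axis of variability, probably reflecting different genes escaping repression in different cells. I also have no single deciding test like immunization, so several must agree. I'll refit thirty gene-wise shuffles and ask whether the real factor has less similar top cells and tracks clone dispersion better. Then I'll match depth and check for a positive correlation with ATAC peak entropy. If everything holds, I'll describe those clones as heterogeneous, and allow the factor different genes when I repeat the experiment.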